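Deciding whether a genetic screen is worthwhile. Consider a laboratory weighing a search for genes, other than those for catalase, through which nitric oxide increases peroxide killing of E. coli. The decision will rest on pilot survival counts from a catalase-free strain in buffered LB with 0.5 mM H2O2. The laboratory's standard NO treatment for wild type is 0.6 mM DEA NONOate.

A pilot at the standard dose alone would cancel the screen mistakenly. For reasons still unclear, 0.6 mM donor does not sensitize this mutant, although 0.06 mM does, through a pathway involving the flavin reductase Fre.

Run both doses and a donor-free control, with and without peroxide. Multiply the fractions surviving each agent separately, and accept sensitization where joint survival falls short of that product beyond replicate variation. If only the lower dose passes, there is still a pathway to study, and the screen should proceed at that dose.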